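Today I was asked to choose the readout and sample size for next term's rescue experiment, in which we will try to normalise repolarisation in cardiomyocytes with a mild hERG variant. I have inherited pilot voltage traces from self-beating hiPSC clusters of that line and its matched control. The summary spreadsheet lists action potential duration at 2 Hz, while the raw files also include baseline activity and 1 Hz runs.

I need to analyse those baseline beats before calculating anything. The defect we hope to rescue may be clearest there, because a stimulus can fire the cell before the lines' late-diastolic voltages separate, probably removing part of the duration difference. The spreadsheet may also omit the longest action potentials, since those clusters struggle to follow 2 Hz. I will count the dropouts in each line.

From at least ten steady, consecutive beats at baseline and at 1 Hz, I will extract APD90, APD20, take-off voltage, upstroke velocity and cycle length. If the variant's beats last longer despite an equal or faster rhythm, rate is an unlikely cause. Otherwise I will compare clusters with similar cycle lengths.

Both spontaneous and 1 Hz APD90 go into the plan, each tested at 0.025. For 80% power, I need roughly 19 × (SD/Δ)² clusters per group, where Δ is the rescue worth detecting, plus an allowance for batch structure. Halving Δ quadruples that number, so a masked difference could sink a feasible project. Nobody knows how large masking generally is, so I must estimate it from our traces.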